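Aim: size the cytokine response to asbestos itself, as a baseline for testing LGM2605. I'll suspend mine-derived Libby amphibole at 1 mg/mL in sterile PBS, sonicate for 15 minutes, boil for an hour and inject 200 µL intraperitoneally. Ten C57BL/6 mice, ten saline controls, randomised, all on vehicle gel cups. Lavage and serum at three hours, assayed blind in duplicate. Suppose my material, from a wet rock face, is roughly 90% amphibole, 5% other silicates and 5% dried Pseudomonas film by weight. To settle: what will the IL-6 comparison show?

Each mouse receives 200 µg of solids: about 180 µg of amphibole, 10 µg of other silicates and 10 µg of Pseudomonas film. The minor silicates should add little beside eighteen times their mass of amphibole.

The film is far more potent. If lipopolysaccharide makes up roughly 1–5% of its dry weight, each dose contains 100–500 ng, while tens of nanograms can raise IL-6 in mice. Sonication disperses it, and boiling kills the bacteria without reliably destroying endotoxin. Even allowing for partial inactivation and the weaker activity of some Pseudomonas lipid A, an active dose probably remains, together with bacterial lipoproteins. Three hours is near the peak of the resulting IL-6 response. Endotoxin also primes macrophages for fibre-triggered IL-1β release, so the contributions cannot simply be subtracted.

IL-6 will most likely be clearly higher than in saline controls, in both lavage and serum, but the difference will not measure asbestos itself. Fibres should contribute locally, while bacterial material could dominate, especially in serum. Any later suppression by LGM2605 would be equally ambiguous. The baseline needs characterised, endotoxin-free amphibole, or this material washed and depyrogenated, for example at 250°C for at least 30 minutes, with fibre integrity and residual endotoxin checked before dosing.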